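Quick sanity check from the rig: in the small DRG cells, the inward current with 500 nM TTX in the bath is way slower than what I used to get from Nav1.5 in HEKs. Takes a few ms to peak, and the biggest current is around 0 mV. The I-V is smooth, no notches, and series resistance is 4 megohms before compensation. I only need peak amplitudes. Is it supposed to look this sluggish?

Yes, that's how it should look. The TTX-resistant current in small DRG cells is mostly Nav1.8, which activates and inactivates much more slowly than Nav1.5 and typically peaks near 0 mV. The smooth I-V also suggests decent clamp.

For peak amplitudes, a few habits help:

- Compensate about 80%. At 4 megohms, that cuts the voltage error on a 10 nA current from 40 to 8 mV. Lower the external sodium if the error regularly exceeds 5 to 10 mV.
- Use steps of 50 to 100 ms, about 5 to 10 seconds apart, since Nav1.8 accumulates slow inactivation.
- Measure at a consistent time after break-in, say five minutes, and keep the holding potential the same across cells.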